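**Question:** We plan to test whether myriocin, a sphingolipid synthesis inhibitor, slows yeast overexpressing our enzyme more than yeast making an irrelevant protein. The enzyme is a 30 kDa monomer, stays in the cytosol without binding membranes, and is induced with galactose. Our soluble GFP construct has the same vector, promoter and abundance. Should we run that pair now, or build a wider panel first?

**Best answer:** When overexpression meets a lipid drug, ask whether the control burdens the same part of the cell. If it doesn't, the test protein can be blamed for what any occupant of that place would do.

This happens with α-synuclein, which binds the plasma membrane. Under sphingolipid inhibition, even harmless GFP anchored there forms puncta and can become toxic, while soluble GFP is unaffected. Claims about α-synuclein therefore need an anchored control.

That error requires a protein that goes to a membrane, however. Yours stays in the cytosol, so soluble GFP already matches its destination and amount. Run the pair at a dose the GFP strain tolerates, and compare their ratios of treated to untreated growth after about three days.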